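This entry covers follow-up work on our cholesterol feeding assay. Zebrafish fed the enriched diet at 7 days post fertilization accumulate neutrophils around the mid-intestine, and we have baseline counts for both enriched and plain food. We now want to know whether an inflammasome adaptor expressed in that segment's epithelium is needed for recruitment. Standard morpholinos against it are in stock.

Specialized mid-intestinal enterocytes pinocytose enough ordinary morpholino for partial knockdown, without gavage or carriers.

1. Immerse day 6 larvae in 20 µM oligo for 24 hours, because egg injections have largely faded by then. Give siblings control oligo.
2. Feed with the morpholino still present, since persistence after washout is unknown.
3. Count neutrophils around that segment, because uptake is confined to its epithelium.
4. Measure knockdown in those cells and confirm with a second oligo, as the method has little validation. Unchanged counts may reflect leftover adaptor protein.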